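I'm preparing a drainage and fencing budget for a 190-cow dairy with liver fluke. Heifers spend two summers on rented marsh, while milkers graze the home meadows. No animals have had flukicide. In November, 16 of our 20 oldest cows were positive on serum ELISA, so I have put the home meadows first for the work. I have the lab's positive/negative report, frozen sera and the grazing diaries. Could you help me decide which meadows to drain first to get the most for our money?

Most people would start by ranking the home meadows by wetness, taking the positive cows as proof of transmission there. That could spend your budget on the wrong land. Cattle lose most flukes within two years, but a few survivors can apparently keep many untreated cows seropositive for years. The marsh alone could explain your results, so establish the source first.

1. Use the diaries to list where each cohort grazed, including dry periods.

2. Ask for the existing results as S/P%, which is 100 times the sample's corrected optical density divided by the positive control's. Before turnout, sample heifers entering their second season, first-lactation cows and the oldest cows.

3. Add coproantigen tests or egg counts for the cows. Positives show live flukes without dating their arrival.

4. Plot the values against age. Low to moderate antibodies that fall with age, with few eggs, suggest leftover heifer infection. Consistently high values in old cows, strong coproantigen results and several shedders suggest reinfection. No validated threshold separates these patterns, and the evidence comes from few herds.

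5. Check by following seronegative cows on the home meadows. Repeat serology at housing, and leave faecal tests until winter or spring. Antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer. Seroconversion implicates the meadows only if dry-cow grazing and other exposures are excluded.

6. Allocate the money. If adults acquire infection at home, fence or drain the wet areas they grazed and include cows in fluke control. If only heifers acquire it, spend on changing their grazing and treating them.

Afterwards, follow the bulk milk antibody trend. Repeat the check after unusually wet years, since cows staying negative shows low risk only for the seasons observed.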